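Dear student,

A control that nudges the outcome in the same direction as your treatment makes the treatment look smaller than it is.

Cells infected with Chlamydia, for instance, gain methyl marks on their histones. Merely changing their medium to deliver a drug partly suppresses those marks, possibly by resupplying the enzymes that erase them. The solvent control is still fair, but there is less signal left for the drug to lower.

Likewise, fly researchers ask whether blocking a neuron's transmitter release changes its branches, using a disabled version of the blocking protein for comparison. That version can slightly alter branching too, perhaps through leftover activity. Only flies carrying neither version reveal the drift.

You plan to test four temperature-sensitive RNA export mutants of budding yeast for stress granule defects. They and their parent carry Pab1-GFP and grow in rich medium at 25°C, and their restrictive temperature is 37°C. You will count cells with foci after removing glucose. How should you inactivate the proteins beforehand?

Whatever warming you choose will be your medium change, and the warmed parent your disabled blocker. Should warming depress its granules, a defective mutant would scarcely stand out. So leave half of every culture at 25°C, as your equivalent of the unaltered flies.

As it happens, an hour at 37°C can inhibit these granules, though the mechanism is unproven. Give the other halves just ten minutes in glucose medium prewarmed to 37°C, followed by ten in warm glucose-free medium, with fed controls alongside. Look for mutants that lose much more induction on shifting than the parent does, and retest negatives after an hour at 33°C. If the parent responds poorly, ease off the heat and leave the starvation time alone.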